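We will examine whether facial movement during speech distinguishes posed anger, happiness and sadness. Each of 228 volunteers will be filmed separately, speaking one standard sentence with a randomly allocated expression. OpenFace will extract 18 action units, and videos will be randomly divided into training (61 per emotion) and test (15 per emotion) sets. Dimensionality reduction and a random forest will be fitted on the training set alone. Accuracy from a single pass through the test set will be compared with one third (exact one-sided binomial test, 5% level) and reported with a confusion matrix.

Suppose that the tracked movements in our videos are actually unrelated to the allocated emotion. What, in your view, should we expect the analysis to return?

With no real signal, expect about 15 of 45 correct, give or take three, and a nonsignificant test.

Could such a small test set make the binomial p-value misleading? That would require appreciable dependence between outcomes, as can arise from repeated volunteers, cross-validation or reuse of test data. Here each volunteer appears once, fitting uses only training videos, and testing happens once. Fixing 15 videos per emotion barely alters the chance distribution, and the exact test accommodates the sample size.

The chance expectation therefore holds. Significance requires 21 correct (47%), which luck will deliver roughly 4–5% of the time. The confusion matrix should show broadly similar rows, with no systematic diagonal excess.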